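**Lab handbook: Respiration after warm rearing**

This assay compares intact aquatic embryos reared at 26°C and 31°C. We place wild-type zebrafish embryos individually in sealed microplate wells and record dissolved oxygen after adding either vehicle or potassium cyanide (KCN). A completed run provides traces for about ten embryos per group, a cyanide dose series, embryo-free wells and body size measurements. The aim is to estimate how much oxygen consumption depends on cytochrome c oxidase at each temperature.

1. **Calculate rate(vehicle) − rate(KCN) at each temperature, using blank-corrected rates.** Ordinary subtraction is appropriate here. It becomes unreliable in intact animals with alternative oxidase (AOX), where cyanide or the AOX inhibitor salicylhydroxamic acid (SHAM) alone can raise resting consumption, while stress can remove or reverse the rise. Work on those animals relies on what SHAM removes with cyanide present. Zebrafish, like other vertebrates, lack AOX, so they have no such bypass and need no SHAM groups.

2. **Use the matching blank for each treatment.** Sensor drift and background oxygen loss can vary with temperature and solution, and would otherwise be counted as embryo respiration.

3. **Confirm that the working dose lies on the inhibition plateau.** Partial inhibition underestimates the cytochrome contribution. Reports of whole-animal inhibitor responses are mixed, so use your own dose series to verify that consumption falls to a stable floor. Follow the lab's cyanide procedure for any repeats, and never acidify the solutions.

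4. **Compare equivalent stretches of the traces.** Use the same interval after dosing, verify that pH and vehicle matched, and stop before oxygen becomes limiting. Otherwise, differences in exposure could look like differences due to rearing.

5. **Fit a model with treatment, temperature and their interaction.** Include body size and run date, and record developmental stage, because warm embryos develop faster. The interaction tests whether the amount of cyanide-sensitive respiration differs between temperatures.

6. **Report the difference, its uncertainty and the residual rate.** For the cyanide-sensitive percentage, divide the difference by the vehicle rate and multiply by 100. This is the usual estimate of dependence on cytochrome c oxidase. Label the remainder as cyanide-insensitive consumption, since the assay does not identify the reactions responsible.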